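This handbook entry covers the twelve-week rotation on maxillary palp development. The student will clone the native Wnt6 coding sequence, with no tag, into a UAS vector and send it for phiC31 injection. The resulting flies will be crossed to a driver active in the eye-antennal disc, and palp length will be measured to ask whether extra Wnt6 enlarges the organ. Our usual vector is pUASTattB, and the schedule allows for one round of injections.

1. Obtain pJFRC81-Insulated-GGA before the student arrives. Untagged Wnt6 in pUASTattB can kill injected animals as larvae or pupae even though they have no Gal4, which would leave the student with no palps to measure. Quote the whole name in the request, since plain pJFRC81 is another plasmid.

2. Clone Wnt6 into it and specify ZH-86Fb. This combination produces lines for Wnt6 and the other six fly Wnts. Put any construct you will compare in the same vector and site, since both affect expression.

3. Prepare a matching GFP construct. Injection itself kills many embryos, so losses can only be judged against a harmless insert.

4. Have 200 to 300 embryos injected with each, and record larvae, pupae, adults and founders. Hatching alone misses the later deaths. Outcomes are not uniform across labs, some of which make functional lines of the related Wg in pUASTattB, so we check each construct ourselves.

5. Stop if Wnt6 loses far more larvae or pupae than GFP and leaves no founders. When a Wnt construct kills like this, thousands of embryos can yield nothing. Rearing at 18°C, diluting to 40 ng/µL and swapping between ZH-21F and ZH-86Fb all fail to save a lethal pUASTattB version.

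6. In that event, rebuild with the Drosophila synthetic core promoter or a stop cassette that a recombinase can remove. Either stands some chance of helping, and the student should work with existing stocks in the meantime.

7. Test recovered lines for homozygous viability, and measure Wnt6 expression with and without Gal4. The first test tells you whether to keep a balancer. The second matters because insulated transgenes can still be expressed without a driver, which could affect the control palps.

Schedule the cloning into pJFRC81-Insulated-GGA for week one, and book the paired injection at ZH-86Fb for week three.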